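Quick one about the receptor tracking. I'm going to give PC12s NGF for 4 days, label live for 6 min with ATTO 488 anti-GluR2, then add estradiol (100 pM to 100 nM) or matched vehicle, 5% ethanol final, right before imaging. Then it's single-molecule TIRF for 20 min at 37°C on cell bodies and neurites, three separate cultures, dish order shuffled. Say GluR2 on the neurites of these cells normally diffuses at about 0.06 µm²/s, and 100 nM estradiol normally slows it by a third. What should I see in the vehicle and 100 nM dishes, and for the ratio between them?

Taken at face value, the numbers give me 0.06 µm²/s for vehicle, 0.04 for estradiol and a ratio of 0.67. But those describe normal cells, and both dishes here contain 5% ethanol. That is roughly 0.85 M, about fifty times the usual carrier level of 0.1%. At this concentration I expect ethanol to disorder membranes, disturb calcium handling and the cytoskeleton, and affect AMPA receptors themselves. Over 20 minutes at 37°C, neurites may bead or retract, which would also change their contact with the glass and the tracks that TIRF captures.

Would the matched vehicle cancel this? It would if ethanol multiplied diffusion by the same factor in both dishes and left the estradiol response intact. However, rapid slowing by estradiol depends on membrane receptors, signalling and cortical actin, which are the very things ethanol disturbs. Even a modest change matters, because the expected difference is only 0.02 µm²/s. Matching the solvent tells me what estradiol does to ethanol-stressed cells, and shuffling dish order cannot recover the normal response.

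I also wonder about the optics, since ethanol raises the medium's refractive index. The shift is only about 0.003 and is shared by both dishes, so I can dismiss it.

I would therefore not expect to recover 0.06, 0.04 or a dependable ratio of 0.67. My best guess is an abnormal, drifting vehicle baseline and a blunted estradiol effect, with the ratio nearer 1. Membrane fluidisation could speed receptors up, while injury could immobilise them, so the actual values need a test. I would cut ethanol to 0.1% or less in every dish, for example by diluting a 100 µM stock 1:1,000 for the top dose, and check vehicle against a solvent-free dish. Then about 0.06, 0.04 and 0.67 become reasonable expectations.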